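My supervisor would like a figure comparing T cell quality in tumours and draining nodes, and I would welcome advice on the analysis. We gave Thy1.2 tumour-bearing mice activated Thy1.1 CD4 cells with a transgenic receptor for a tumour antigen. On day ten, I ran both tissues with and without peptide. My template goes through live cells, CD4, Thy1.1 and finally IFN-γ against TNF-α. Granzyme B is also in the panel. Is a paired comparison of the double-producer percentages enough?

Pairing by mouse is fine, but first remove CD4 from the parent gates. Transferred cells like yours can give rise to many CD4-negative cells, more so in tumour tissue than in nodes. They co-produce cytokines less often while showing greater cytotoxicity. Your template could therefore flatter the tumour's polyfunctionality more than the node's, and hide both donors and granzyme.

Gate Thy1.1 directly from live singlets, using tumour-bearing mice without a transfer as the background. Run your paired comparison on this complete population.

Then use the wells without peptide to find f, the proportion of donors lacking CD4, in each tissue. Peptide can itself reduce CD4 staining. The overall double-producer frequency is (1 − f) × P + f × N, where P and N are the frequencies in CD4-positive and CD4-negative donors. At present you are plotting only P.

Show counts, granzyme B and cytokines by subset beside the totals, and verify that the negatives are TCRβ+ cells without other lineage markers. The pattern has been characterised for only one receptor, so your f may prove small, in which case the figure will barely move.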